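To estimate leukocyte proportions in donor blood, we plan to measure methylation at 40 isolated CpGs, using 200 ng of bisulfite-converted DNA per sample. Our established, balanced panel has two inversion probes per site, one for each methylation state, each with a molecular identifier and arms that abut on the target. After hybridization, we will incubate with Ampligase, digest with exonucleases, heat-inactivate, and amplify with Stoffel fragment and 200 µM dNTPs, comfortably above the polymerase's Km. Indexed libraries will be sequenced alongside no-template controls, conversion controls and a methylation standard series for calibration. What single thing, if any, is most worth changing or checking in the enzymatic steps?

The assay counts distinct molecular identifiers on probes that were circularized, survived digestion and amplified. The methylation estimate is the ratio of counts from the two probes at each site, so the relevant errors are those that create circles without the matching allele or lose one probe's circles preferentially.

Because the arms abut, closure requires only ligation. There is no gap to fill, and the polymerase and dNTPs arrive after unligated probes have been digested. Concerns about high dNTP concentrations promoting extension or displacement of an arm during capture, an effect on which labs' results differ, therefore do not apply, and 200 µM is an ordinary PCR concentration. Ampligase is thermostable and may survive the heat step, but by then little linear probe remains for it to close. Any that escapes digestion also lacks the joined arms needed for normal exponential amplification.

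Ligation across a mismatch could register the wrong methylation state, particularly with a G:T pair. However, the panel is established, and the standard series would reveal this as compression at the extremes and allow calibration, along with any unequal efficiency between paired probes. Template-independent circles and contamination would appear in the no-template controls. An unconverted cytosine would look exactly like a methylated one, but the conversion controls address that directly.

Loss of signal is also unlikely to be limiting. The 200 ng input represents roughly 60,000 haploid genome equivalents, so even 1% recovery gives about 600 molecules per site and a sampling error of around two percentage points at worst, before combining 40 sites. Molecular identifiers largely remove amplification bias, and exonuclease carryover severe enough to matter would show as poor library yield in the standards too.

None of these risks is large enough, or sufficiently hidden from the existing controls, to warrant a change or an extra check. The enzymatic steps can go ahead as planned.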